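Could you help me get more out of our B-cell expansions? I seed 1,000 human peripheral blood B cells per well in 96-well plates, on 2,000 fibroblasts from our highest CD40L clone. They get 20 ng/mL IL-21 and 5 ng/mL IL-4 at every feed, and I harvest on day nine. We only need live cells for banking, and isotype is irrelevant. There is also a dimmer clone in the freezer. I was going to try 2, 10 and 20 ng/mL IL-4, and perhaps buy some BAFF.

Try no IL-4 at all first. Despite its reputation as a survival factor, it can reduce viability alongside CD40L and IL-21, and may cost you something like half your harvest. High-expressing feeders make this worse. The harm can appear at 1 ng/mL, so your proposed series could miss it entirely.

Use about 10 ng/mL IL-21 as the sole cytokine. Expect little from extra IL-21 over this period, or from BAFF. Your current clone may do very well once IL-4 is gone.

Here is how to settle the recipe.

1. Thaw the dimmer clone. Set up all eight combinations of clone, 0 or 5 ng/mL IL-4, and 2,000 or 4,000 feeders. Replicate them for several donors and randomise the well positions.
2. On day nine, record viability and absolute live B-cell numbers, excluding fibroblasts.
3. Assign −1 and +1 to each factor's levels. Fit main effects and interactions, removing those without support. The part to watch is y = b0 + b1·A + b2·B + b12·A·B, where A is IL-4 and B is expression. Higher expression changes the response by 2(b2 + b12·A), and b12 below zero signals antagonism.
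4. Draw separate panels for zero and added IL-4, showing each well coloured by clone.
5. Tune the doses that matter with a three-level Box–Behnken design including squared terms. Repeat the winner in new donors before promising a bank size.

Should you ever need IgE, start with about 4,000 dim feeders per well for better early survival and growth. Titrate IL-4 from 0.1 ng/mL at seeding and feed with IL-21 only.

Do run the check, because this pattern is not well established across feeder lines or donors. It also may not hold if you drop IL-21 or stimulate the B-cell receptor.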